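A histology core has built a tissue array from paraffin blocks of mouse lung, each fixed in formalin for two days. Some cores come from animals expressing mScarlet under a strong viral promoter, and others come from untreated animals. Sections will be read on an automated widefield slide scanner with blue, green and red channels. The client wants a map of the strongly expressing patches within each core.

The procedure follows from what the scanner records. Suppose a cell contained N reporter molecules, and a fraction f still fluoresces after processing. If each contributes brightness k, and tissue background is B, the recorded intensity is roughly

I = kfN + B.

An untreated core supplies B. A cell is visible when kfN clearly exceeds the variation in that background. Sending the array straight for immunostaining treats f as zero. Yet visibility depends on the product fN, and a very large N can make up for a small f. Abundant mScarlet and TagGFP2 can stay visible in paraffin-embedded lung for this reason.

Antibodies add brightness, but may spend two days producing a similar map. Heat retrieval can also push f toward zero. The unstained scan therefore comes first.

1. Cut consecutive 5 μm sections that include untreated cores, and store the spares.
2. Warm one slide at about 60°C only until its wax melts.
3. Clear it twice in xylene, for 3 minutes per change.
4. Pass it through 95% ethanol, 75% ethanol and distilled water, for about 3 minutes apiece.
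5. Coverslip with aqueous antifade containing DAPI, omitting retrieval, blocking and antibodies.
6. Focus on nuclei and scan promptly, with the brightest red cells just short of saturation. Disable automatic exposure so that k stays constant across cores.
7. Mark cell-shaped signal well above the same structures in untreated cores. Objects bright in both red and green probably belong to B.

Nothing in this argument supplies the value of f. The evidence is qualitative, and some labs lose even abundant reporters in paraffin. Test your processing by immunostaining the next section and comparing a known expressing core. Similar patterns support the scan, while many extra stained cells reveal undercounting. Blank or doubtful cores also need staining, because low f and low N look alike.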